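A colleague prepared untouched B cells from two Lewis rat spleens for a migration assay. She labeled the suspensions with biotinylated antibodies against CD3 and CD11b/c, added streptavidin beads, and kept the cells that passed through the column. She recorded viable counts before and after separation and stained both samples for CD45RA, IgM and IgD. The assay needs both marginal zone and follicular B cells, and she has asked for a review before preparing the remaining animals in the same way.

The thing to look for in a preparation like this is an antibody that binds a wanted subset. With rat spleen, that happens when anti-CD4 is used to remove T cells. Unlike their mouse counterparts, most rat marginal zone B cells display CD4, and nearly half stain about as strongly as helper T cells. That staining predicts a loss of roughly half or more of the subset, with follicular cells passing through.

Her cocktail consists of anti-CD3 and anti-CD11b/c. Nothing in it targets CD4, so that route of loss is absent. She should continue with the same procedure and the ordinary batch records.

1. She should make a cold single-cell suspension from each spleen, clear the red cells, count, and reserve a starting sample.
2. She should label with the same two antibodies and wash. Anti-CD3 tags T cells, while anti-CD11b/c tags myeloid cells.
3. She should add the beads, load the column within its stated capacity, and pool the flow-through with the washes so that unbound B cells are not left behind.
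4. She should count the product and stain it beside the starting sample, using identical instrument settings.
5. She should report purity as the share of live single cells in the CD45RA-positive B-cell gate. Within it, marginal zone cells are IgM-high and IgD-low, while follicular cells are IgD-high with less IgM.
6. She should convert those frequencies to absolute numbers and calculate each subset's recovery as the number collected divided by the number loaded. Similar recoveries mean that the product preserves the original balance.
7. She should resuspend the unstained remainder in assay medium and start the migration assay promptly.

The design suits her purpose. She can process the remaining spleens without changing any reagent or adding another separation.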